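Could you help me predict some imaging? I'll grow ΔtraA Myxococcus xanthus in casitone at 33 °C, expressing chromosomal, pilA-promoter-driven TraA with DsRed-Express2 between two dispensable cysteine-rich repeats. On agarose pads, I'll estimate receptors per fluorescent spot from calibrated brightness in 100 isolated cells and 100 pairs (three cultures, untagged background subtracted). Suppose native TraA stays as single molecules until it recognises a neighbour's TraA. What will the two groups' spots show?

Spot brightness will report the assembly state of the fusion protein, so the first question is whether the tag can bring receptors together by itself. DsRed-Express2 can. It was engineered for solubility and low aggregation, but it remains a tight tetramer. Each TraA carries one subunit, so assembly of the fluorescent tag will tend to join four receptors without any neighbour being present. Placing it between dispensable repeats does not prevent this, and subtracting untagged background cannot correct it.

That removes the single-molecule baseline you need. Against a true single-fluorophore standard, isolated cells should give roughly four receptors per spot, or somewhat fewer if chromophore maturation is incomplete. Calibrating against individual DsRed-Express2 particles could hide the problem, because you might score each tetramer as one.

In pairs, recognition could still gather these units into brighter spots at the junction. However, the tag could also crosslink them into oversized clusters or hinder export and binding, so their size would not give you native stoichiometry. To test your model, put a monomeric tag such as mCherry at the same site, check that it restores outer membrane exchange, and aim for near-native expression.

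With the present construct, provided it reaches the surface and fluoresces, expect multi-receptor spots in both groups: roughly tetramers in isolated cells, and tetramers plus possibly larger contact foci in pairs.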